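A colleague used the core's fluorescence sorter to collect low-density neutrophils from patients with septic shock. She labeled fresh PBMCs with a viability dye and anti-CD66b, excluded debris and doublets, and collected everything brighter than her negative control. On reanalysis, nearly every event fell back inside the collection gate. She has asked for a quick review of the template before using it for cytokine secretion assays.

The collection gate begins just above background, so it accepts dim cells as well as bright ones. In sepsis, the dim region can hold CD14⁺CD15⁻ monocytic cells, resembling M-MDSCs when low in HLA-DR, while the granulocytic, PMN-MDSC-like cells are CD66b-high. Both pass reanalysis, just as both count toward purity after magnetic selection. Monocyte cytokines could therefore be credited to neutrophils.

She needs CD14 in the sort panel, with CD15, CD11b, CD33 and HLA-DR as supporting markers. After setting thresholds with fluorescence-minus-one controls, she should view CD66b against CD14 on live singlets without trimming away monocytes by scatter. She can then place the dim-to-bright boundary from the visible populations, record each one's share and collect only CD66b-high CD14⁻ events. The post-sort check must use both markers.

Evidence for this mixture is limited and comes from bead selection, so her own plots must establish its extent. Imaging the double-positive events would help exclude monocytes stuck to neutrophils. Earlier collections should be relabeled as CD66b⁺ cells that may include both lineages.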